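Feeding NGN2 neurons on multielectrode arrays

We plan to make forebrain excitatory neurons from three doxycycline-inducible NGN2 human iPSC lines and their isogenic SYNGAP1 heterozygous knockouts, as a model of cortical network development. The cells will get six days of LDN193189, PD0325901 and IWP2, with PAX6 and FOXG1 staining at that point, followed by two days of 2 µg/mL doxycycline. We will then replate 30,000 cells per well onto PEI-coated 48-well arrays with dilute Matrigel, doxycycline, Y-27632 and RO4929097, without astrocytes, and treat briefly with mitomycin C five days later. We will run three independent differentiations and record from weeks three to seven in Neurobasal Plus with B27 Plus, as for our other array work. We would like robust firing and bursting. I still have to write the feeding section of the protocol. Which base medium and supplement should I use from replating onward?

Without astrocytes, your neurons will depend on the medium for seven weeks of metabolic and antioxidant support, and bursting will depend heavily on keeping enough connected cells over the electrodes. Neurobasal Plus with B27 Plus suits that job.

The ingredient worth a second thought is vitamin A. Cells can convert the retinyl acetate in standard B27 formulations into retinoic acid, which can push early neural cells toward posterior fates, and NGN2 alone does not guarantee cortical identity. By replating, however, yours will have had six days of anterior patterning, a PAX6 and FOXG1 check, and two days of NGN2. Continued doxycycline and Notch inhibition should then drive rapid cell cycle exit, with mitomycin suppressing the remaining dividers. But does any of that show that their identity is fixed on the day you replate? The staining precedes induction, and after only two days of NGN2 some cells are probably still progenitors. They may well respond to retinoids, and B27 Plus is proprietary, so I cannot assume its contents are neutral. Posteriorized neurons would still fire, leaving you with convincing recordings from the wrong kind of cell. Since recording starts only in week three, avoiding that early risk costs little.

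Replate in standard Neurobasal with B27 without vitamin A and your planned additions, and keep that medium through the mitomycin treatment and washout. At about day seven, when the remaining cells should be postmitotic and less responsive to regional cues, switch to Neurobasal Plus with B27 Plus. Continue with regular half changes through week seven, which gives the cultures the support they need without astrocytes. Two weeks after replating, check sister wells for FOXG1, TBR1 and a posterior marker such as HOXA1 to confirm that forebrain identity has held.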